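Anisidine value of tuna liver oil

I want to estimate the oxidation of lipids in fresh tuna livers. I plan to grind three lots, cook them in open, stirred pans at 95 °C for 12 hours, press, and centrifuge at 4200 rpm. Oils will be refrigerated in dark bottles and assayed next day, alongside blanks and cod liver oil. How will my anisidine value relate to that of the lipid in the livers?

The anisidine test was built around fairly pale, dry fats and oils, where the oil in the bottle is itself the material of interest. It relies on a clear solution with modest absorbance at 350 nm, and on sampling that leaves the aldehydes unchanged. I need to ask whether my crude liver oil meets either condition.

Optically, it could be awkward. Pigments, browning products and vitamin A add absorbance, and residual water interferes with the reaction. However, the method subtracts the absorbance of the unreacted oil solution, so with clear, dry oil and suitable dilution I expect this error to be secondary.

The cooking is much more serious. Tuna lipid is rich in DHA and EPA, and liver supplies haem and other iron. Stirring it in air at 95 °C for 12 hours resembles an accelerated oxidation test. Hydroperoxides will form and break down into the unsaturated aldehydes to which anisidine responds most strongly. Fresh liver lipid should start low, so even a few added units would be a large relative error.

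Could losses cancel that gain? Some aldehydes will evaporate or bind to protein, and natural antioxidants and browning products offer some protection. But aldehydes still attached to glycerides are not volatile, and oxygen is replenished throughout, so I expect a net increase. Dark refrigeration only limits further damage, and neither the blanks nor the cod liver oil go through the pans. My three lots could agree well while sharing the same bias.

I therefore expect my anisidine value to overestimate that of the lipid in the livers, possibly severalfold, with no dependable correction factor. It will describe the rendered oil. To assess the livers, I should use a cold Folch or Bligh and Dyer extraction with BHT, remove the solvent under nitrogen and assay promptly. Cooking a portion of each lot alongside would show how much the process adds.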